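When stress removes the signal by which cells are recognised, a count based on that signal misses those most affected.

Some blood analysers identify neutrophils by an enzyme, myeloperoxidase. Even gentle isolation makes these cells release it, so some stain weakly and are recorded as monocytes, a different white cell.

Likewise, mouse blood stem cells lower their surface marker CD201 within hours of an inflammatory challenge. A count requiring CD201 reports depletion although their numbers are stable. In both cases, cells that are still present get filed under the wrong heading.

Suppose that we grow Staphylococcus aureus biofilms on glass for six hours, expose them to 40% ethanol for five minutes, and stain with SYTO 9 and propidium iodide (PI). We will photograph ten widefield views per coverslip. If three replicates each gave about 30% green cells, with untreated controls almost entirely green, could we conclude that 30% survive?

Here too, classification rests on something that injury can remove. As the analyser needs its enzyme, PI needs nucleic acids, so an emptied bacterium could escape the red count and inflate survival. Replicates would share the error, and healthy controls would not expose it.

What the analogy cannot predict is that SYTO 9 also binds the cell perimeter, where PI does not displace it. Cells that have apparently lost their nucleic acids can remain as green rings, which widefield optics blur into live-looking dots. Laboratories report mixed results, so check your own material.

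1. Provisionally report 30% as a ceiling on survival among imaged cells, and 70% as a floor on damage.
2. Examine treated, untreated and killed samples by structured illumination, keeping channels separate.
3. Count green interiors without PI (I), red interiors (R) and hollow green rings (H). The intact fraction is I/(I+R+H).
4. Withdraw both limits if red shells around green interiors, suggesting extracellular nucleic acids, are common.
5. Support survival claims with colony counts.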